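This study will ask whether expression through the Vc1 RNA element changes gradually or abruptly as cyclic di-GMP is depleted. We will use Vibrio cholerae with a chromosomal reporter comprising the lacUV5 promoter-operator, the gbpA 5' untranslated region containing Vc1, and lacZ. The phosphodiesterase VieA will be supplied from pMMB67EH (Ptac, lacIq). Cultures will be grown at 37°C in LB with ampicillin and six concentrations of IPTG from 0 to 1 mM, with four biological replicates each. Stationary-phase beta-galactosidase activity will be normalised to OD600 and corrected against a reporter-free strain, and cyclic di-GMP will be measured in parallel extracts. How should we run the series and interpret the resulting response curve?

The curve can describe Vc1 only if IPTG reaches the reporter solely through cyclic di-GMP. Here there is a second route. The lacIq gene on pMMB67EH supplies abundant Lac repressor, which binds the operator of the chromosomal lacUV5 reporter as well as Ptac. IPTG will therefore induce VieA and derepress the reporter over much the same concentration range.

This effect is unlikely to be small. Lac repression commonly spans tens of fold or more, whereas a riboswitch effect is often only a few fold. Depleting cyclic di-GMP should lower expression through Vc1, but rising transcription will probably overwhelm that decline. Neither subtracting a reporter-free strain nor measuring cyclic di-GMP separates the two effects.

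A lesser concern is that beta-galactosidase is stable, so stationary-phase activity reflects earlier expression and may not match the nucleotide level at harvest.

As designed, activity will most likely rise with IPTG, perhaps flattening or dipping at high doses, and its shape cannot establish whether Vc1 responds gradually or abruptly. The series should be run after replacing the reporter promoter with a constitutive one lacking the operator, or after moving vieA to an arabinose-inducible vector without lacI and holding reporter transcription constant. Catalytically inactive VieA should then give a flat response, and a ligand-binding mutant of Vc1 will reveal effects independent of the element. Cultures should be sampled after several generations of steady induction, with activity plotted against measured cyclic di-GMP and extra doses placed around any transition.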